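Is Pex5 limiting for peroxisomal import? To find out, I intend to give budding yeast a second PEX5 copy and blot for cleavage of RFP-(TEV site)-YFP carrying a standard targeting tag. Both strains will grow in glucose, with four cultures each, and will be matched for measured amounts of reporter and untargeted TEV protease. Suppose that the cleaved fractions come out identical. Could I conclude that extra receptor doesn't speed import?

Best answer: Many readers will ask whether unequal protease abundance could cancel a real effect, but you are matching that by measurement. The weaker link is the assumption that a protein with no address stays where it was made. In any pathway that ships folded cargo, a protein can borrow the address of something it binds, and then act at the destination.

Your protease must bind the tagged reporter to cut it, so it probably gets carried into peroxisomes and cleaves there. If extra Pex5 brought reporter in sooner, much of that reporter could still end up in the cleaved band. The error pushes the strains towards looking alike, which is exactly the result you would read as "Pex5 isn't limiting". An import-deficient control wouldn't help, since it says nothing about events inside the organelle.

Identical fractions would therefore leave your question open. Entry doesn't guarantee protection from TEV, and equal cleavage is compatible with something like a tenfold difference in the share imported before cutting.

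The cells do keep a record of which came first, because RFP that loses its tag early stays cytosolic and RFP that loses it late is already peroxisomal. Take confocal images across a hundredfold protease series, with a no-protease control, and compare strains at one level where you can measure both pools. Let YFP define the peroxisomes, and calculate their background-corrected mean RFP brightness relative to the cytosol, B. Then use f = Bv/(Bv + 1 − v), estimating the peroxisomal volume fraction v for each strain. If extra receptor speeds import, f should rise.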